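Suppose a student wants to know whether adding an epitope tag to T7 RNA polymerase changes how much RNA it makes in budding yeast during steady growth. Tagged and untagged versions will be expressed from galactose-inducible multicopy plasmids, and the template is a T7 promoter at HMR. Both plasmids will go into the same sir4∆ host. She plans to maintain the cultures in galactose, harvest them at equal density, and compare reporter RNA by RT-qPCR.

**1. When does keeping cells in galactose give a misleading answer with this reporter?**

It misleads when the aim is to measure how strongly silencing blocks abundant T7 polymerase at HMR. Comparing SIR+ with sir4∆ gives roughly 200-fold repression two hours after induction, but only about 2.5-fold in continuous culture, for reasons that remain unknown. That question calls for growth in raffinose, followed by galactose addition and early sampling.

**2. Does that concern apply to her comparison?**

No. Her only host lacks Sir4, so HMR is unsilenced in every flask. There is no block to underestimate, and output during steady growth is exactly what she wants to know.

**3. How should she proceed?**

She should prepare random-primed cDNA from total RNA, normalize the reporter to ACT1, and divide the tagged value by the untagged value. A control without polymerase is needed because the derepressed reporter makes some RNA anyway. An immunoblot that detects both versions will show whether their amounts differ. She should use continuous galactose cultures as planned.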